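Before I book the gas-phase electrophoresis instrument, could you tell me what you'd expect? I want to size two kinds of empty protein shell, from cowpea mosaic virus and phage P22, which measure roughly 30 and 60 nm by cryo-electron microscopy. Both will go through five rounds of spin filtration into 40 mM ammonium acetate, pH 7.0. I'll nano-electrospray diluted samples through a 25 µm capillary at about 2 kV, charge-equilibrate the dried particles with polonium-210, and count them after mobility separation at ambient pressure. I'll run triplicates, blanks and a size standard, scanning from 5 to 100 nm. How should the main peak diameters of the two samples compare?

The instrument measures how readily a dried particle moves through gas in an electric field. After the polonium source, most of the charged particles carry one charge, so mobility depends on their outer size and shape. A hollow shell therefore reads much like a filled one of the same dimensions.

What gives me pause is drying, since cryo-electron microscopy sees hydrated shells and empty ones could contract. But to erase the difference, P22 would have to lose about half its diameter while the cowpea mosaic virus shell stayed unchanged. These are sturdy capsids, sprayed gently from a neutral volatile buffer, so I'd expect modest shrinkage in both, perhaps 5–15% as a rough estimate. That could nudge the ratio but wouldn't bring the peaks close together, and both sit comfortably within your scan.

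So I'd book it. Expect the cowpea mosaic virus peak at roughly 25–29 nm and the P22 peak at roughly 50–57 nm, clearly separated, with P22 about twice the diameter.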